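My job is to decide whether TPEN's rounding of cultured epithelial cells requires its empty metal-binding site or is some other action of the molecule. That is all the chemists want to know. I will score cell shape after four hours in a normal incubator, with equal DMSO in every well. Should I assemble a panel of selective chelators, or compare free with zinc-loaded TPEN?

Solvent damage is the obvious worry, but matched DMSO accounts for it.

More interesting is that one agent hits several related targets, which invites crediting the famous one with everything. In oxygenated cultures TPEN traps copper as well as zinc, and zinc loading prevents both, so rescue can falsely point to zinc.

Copper may well be removed from my cells. But that only misleads someone who names a metal, and I am asked whether the site must be vacant. The answer is the same whichever metal would fill it.

I will run vehicle, TPEN and TPEN preloaded with equimolar zinc. If loading abolishes rounding, I will report that unoccupied chelator is required.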